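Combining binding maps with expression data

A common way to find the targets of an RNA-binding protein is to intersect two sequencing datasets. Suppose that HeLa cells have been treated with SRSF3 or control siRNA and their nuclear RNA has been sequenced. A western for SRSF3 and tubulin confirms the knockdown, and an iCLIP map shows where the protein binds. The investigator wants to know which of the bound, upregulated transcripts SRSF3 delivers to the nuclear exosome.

Blot the knockdown and control lysates for RBM7, ZCCHC8 and MTR4 before calling any transcript a direct target. These proteins form NEXT, an adaptor of the nuclear exosome, and SRSF3 knockdown in HeLa cells lowers all three. A transcript can therefore carry an iCLIP peak yet accumulate because the cell has lost decay machinery.

Include SRSF3, the core subunit RRP40 and a loading control, and quantify against serial dilutions of control lysate, since the size of the loss is not well established. Read counts cannot substitute, because MTR4 protein can fall while its mRNA holds steady. Also measure known NEXT substrates, such as promoter upstream transcripts, with RRP40 knockdown as a positive control. A rise in these suggests generally impaired decay.

If NEXT is reduced or unmeasured, describe the overlap as bound transcripts that SRSF3 regulates directly or indirectly, and name NEXT loss as a possible cause. Both routes may operate. To test an individual candidate, mutate its binding sites and measure decay in undepleted cells, sampling nucleus and cytoplasm because SRSF3 also supports export.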